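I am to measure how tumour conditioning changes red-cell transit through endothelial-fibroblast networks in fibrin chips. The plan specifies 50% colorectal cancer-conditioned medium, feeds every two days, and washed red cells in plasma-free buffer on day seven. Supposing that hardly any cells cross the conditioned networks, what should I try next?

Clotting is the obvious suspect, but washed cells without plasma make it unlikely.

What bothers me is a generous dose with nothing milder beside it. Useful product often peaks partway up a dose range. Chemists tagging ketones in natural organic matter get nearly as little labelling from a large reagent excess as from too little, for unknown reasons.

My product is an open network. With half or more conditioned medium, tumour markers go on climbing, but vessels grow so misshapen that flow is unreliable. I could mistake an overdosed culture for a finding about tumour circulation.

So I'll go down to one-third, starting at 48 hours, and include one-quarter because that limit comes from a single line. Day-seven perfusion with 70 kDa dextran will decide between doses that alter vessel shape. I'll remove supplemental VEGF and FGF after 24 hours, the schedule behind the one-third figure, and also pilot leaving them in, which suits unconditioned networks in some labs.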